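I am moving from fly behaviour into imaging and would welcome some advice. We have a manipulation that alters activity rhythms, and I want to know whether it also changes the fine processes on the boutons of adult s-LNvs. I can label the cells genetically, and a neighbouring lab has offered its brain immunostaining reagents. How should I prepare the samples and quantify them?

The many threadlike filopodia on these boutons are lost during fixation, even when the brain and arbor look perfectly preserved. Immunostaining could thus erase your effect, so count them in fresh, unfixed brains.

Choose a bright membrane reporter and use it at equal copy number and temperature throughout, as both the label and the temperature may modify remodelling. Take manipulated and control flies in turn, at the same circadian phase.

Dissect a single brain in saline, sparing the dorsal surface. Stick it to coated glass using poly-lysine, keep it in saline, and turn its posterior side to the objective. Acquire a rapid stack of native fluorescence at low power before starting the next fly. Aim for roughly 15 minutes from dissection to finish and log the time. That limit is not validated, so rescan some practice brains to find when swelling starts or counts shift.

Have someone unaware of the groups tally branches, boutons and filopodia separately. Compare filopodia per bouton and per terminal across brains, remembering that explants may differ from intact flies.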